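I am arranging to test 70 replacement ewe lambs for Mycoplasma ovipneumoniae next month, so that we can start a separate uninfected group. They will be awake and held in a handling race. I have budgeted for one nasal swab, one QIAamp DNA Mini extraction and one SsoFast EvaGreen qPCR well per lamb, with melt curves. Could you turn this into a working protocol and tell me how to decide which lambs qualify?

Move your sampling to the nasopharynx. Pass a long cotton swab through one nostril, about 5 cm deeper than for a nasal swab. This site gives more positives and generally less inhibition. Sheep extracts from your kit can inhibit an assay using your mix, and undiluted nasal DNA then misses most infected animals.

Next, budget for two wells per lamb. Run each extract undiluted and diluted 1:10 in PCR-grade water, at 2 µl per 20 µl reaction, with a no-template control on the plate. Accept amplification with the correct melt peak in either well. For swabs taken through the nostril, dilution can double the positives or better without reducing specificity.

Then cross-check every negative. Even with dilution, this qPCR can miss about a quarter of infections from nasopharyngeal swabs. Run conventional 16S or nested rpoB PCR on the nasopharyngeal extract and sequence any product, since a related mycoplasma can give false 16S positives.

Why the reaction fails is unsettled. Nasal extracts contain more background DNA, which might explain it, but mucus, blood, dust or extraction reagents could equally supply the inhibitor. The protocol is the same whichever it is.

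To see how your own assay behaves, run about ten extracts, including dirty negatives, at both strengths. Spike extra wells of each negative, and clean buffer, with about 100 target copies. Uninhibited positives come up about 3.3 cycles later when diluted. A much smaller shift, repeatable dilution-only positives, or a lost or clearly delayed spike shows inhibition without identifying its source. If dilution restores the spike, keep both wells and use the diluted one for any quantification. If it does not, dilute further, re-extract or change assay. Drop the second well only if shifts are normal, spikes match buffer and dilution rescues nothing.

Admit a lamb only when both the qPCR and the cross-check show no M. ovipneumoniae.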